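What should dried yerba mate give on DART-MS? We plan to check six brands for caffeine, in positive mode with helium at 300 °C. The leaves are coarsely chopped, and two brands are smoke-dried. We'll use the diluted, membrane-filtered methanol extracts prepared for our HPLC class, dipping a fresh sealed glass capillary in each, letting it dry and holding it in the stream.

Best answer: Dried leaves and a jet of hot gas make me check what could be blown loose. When leaf tissue itself sits in the gap, it can scorch and send particles into the inlet, where they add signal to subsequent runs. That requires fragile or loose material in the stream, however, and your tissue stays behind on the membrane. All you expose is a trace of dissolved material dried onto glass, which is a standard way to run DART.

Go ahead as described. Expect protonated caffeine near m/z 195.088, rising as the capillary enters the gas and fading as the film is used up. Ordinary background peaks such as m/z 149.023 may appear too. Dipping delivers a variable amount, so read each result as present or not detected.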